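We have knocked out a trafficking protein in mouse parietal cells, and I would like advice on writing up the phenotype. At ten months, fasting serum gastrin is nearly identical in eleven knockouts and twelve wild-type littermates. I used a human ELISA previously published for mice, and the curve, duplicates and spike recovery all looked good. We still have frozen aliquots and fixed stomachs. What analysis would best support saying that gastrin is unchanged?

Hold that claim until the kit has detected a known elevation in mice. Despite its citations, a human ELISA can read hypergastrinaemic mice as normal. Your standards and spikes show only that it recognises human gastrin. The warning rests on one kit, with the cause unknown, so yours may pass.

1. Request sera from four mutants that cannot secrete acid and four normal controls, matched for age, fasting and cold handling.
2. Assay them in duplicate, alongside spikes and a high serum serially diluted to normal levels, since a kit might see a huge rise yet miss a doubling.
3. Take natural logs, subtract the normal mean from the mutant mean, and exponentiate the difference and its Welch confidence limits.
4. If the expected elevation appears clearly, report your knockout ratio the same way. If it is missing or badly compressed, your present interval excludes nothing. Send unthawed aliquots for a mouse-validated radioimmunoassay.

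Meanwhile, count parietal cells per gland at matched sites. Fewer cells with apparently normal gastrin would also justify a second assay.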